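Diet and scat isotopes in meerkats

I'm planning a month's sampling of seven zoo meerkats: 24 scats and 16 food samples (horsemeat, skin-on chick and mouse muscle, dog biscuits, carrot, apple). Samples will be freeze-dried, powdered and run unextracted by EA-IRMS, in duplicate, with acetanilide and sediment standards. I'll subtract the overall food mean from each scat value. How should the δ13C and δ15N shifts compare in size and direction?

Expect δ15N to show the clearer shift, with scats roughly 1–2‰ above the food mean. The δ13C shift should be smaller, probably within about 1‰ of zero and perhaps slightly negative.

Fecal carbon comes largely from food residues and gut microbes grown on that food, with little fractionation along the way. Fecal nitrogen includes shed gut cells, digestive secretions and microbial protein, which tend to be richer in 15N than the diet.

Could leaving the lipids in distort the carbon result? Lipid is roughly 6–8‰ lighter than protein, so a ten-percentage-point difference in its share of the carbon between food and scat would move the shift by only about 0.7‰. Fat is also part of what the meerkats eat, so it belongs in a bulk diet-to-scat comparison, and it carries almost no nitrogen. Running both sets unextracted is appropriate.

Individual scats will scatter with the last day or so of meals, so compare the average shifts over the month and report their spread.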